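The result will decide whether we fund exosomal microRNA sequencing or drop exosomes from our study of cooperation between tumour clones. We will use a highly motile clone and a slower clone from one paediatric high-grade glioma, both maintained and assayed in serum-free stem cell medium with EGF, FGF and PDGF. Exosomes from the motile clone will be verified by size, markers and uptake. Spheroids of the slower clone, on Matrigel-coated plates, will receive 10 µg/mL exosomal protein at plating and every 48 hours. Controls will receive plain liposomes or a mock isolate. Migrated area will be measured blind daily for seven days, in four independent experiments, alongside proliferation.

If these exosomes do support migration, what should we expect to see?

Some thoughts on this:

The exosome preparation starts in medium rich in growth factors, so some of those could travel with it and stimulate migration. Your mock isolate should account for much of that, and any carryover would be small beside what the assay medium already contains. Vesicles may then be lost to plastic or Matrigel, but verified uptake and dosing every 48 hours make failed delivery unlikely. Extra cell division could also enlarge the migrated area, although your proliferation measurements should reveal that.

The harder question is what the cargo can add once it is inside. The slower cells are continuously exposed to EGF, FGF and PDGF, which drive glioma motility through ERK, PI3K and Rac, while Matrigel feeds the same pathways through integrins. MicroRNAs usually lower their targets modestly, and many that promote migration do so by easing the brakes on those very pathways. If the medium already drives them near their limit, easing a brake changes little. The clone's slowness does not prove there is room to respond, since its top speed may simply be lower. Both controls receive the same stimulation, so all the groups could spread alike even if exosomes matter in a tumour, where growth factors may be scarcer. More replicates would not recover that difference.

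So even if these exosomes support migration, I would expect little or no separation from controls in this medium. I am only moderately sure, because the cargo could act by another route, but the risk is too large for a negative result to justify dropping exosomes. Run the same comparison in parallel with washed spheroids in medium with the growth factors withdrawn, or reduced to the lowest level that maintains viability. The complete-medium controls will then show whether there is room for stimulation. A real effect should appear as a gap that widens over several days in the reduced medium, beyond what proliferation explains, and that comparison should decide the sequencing budget.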